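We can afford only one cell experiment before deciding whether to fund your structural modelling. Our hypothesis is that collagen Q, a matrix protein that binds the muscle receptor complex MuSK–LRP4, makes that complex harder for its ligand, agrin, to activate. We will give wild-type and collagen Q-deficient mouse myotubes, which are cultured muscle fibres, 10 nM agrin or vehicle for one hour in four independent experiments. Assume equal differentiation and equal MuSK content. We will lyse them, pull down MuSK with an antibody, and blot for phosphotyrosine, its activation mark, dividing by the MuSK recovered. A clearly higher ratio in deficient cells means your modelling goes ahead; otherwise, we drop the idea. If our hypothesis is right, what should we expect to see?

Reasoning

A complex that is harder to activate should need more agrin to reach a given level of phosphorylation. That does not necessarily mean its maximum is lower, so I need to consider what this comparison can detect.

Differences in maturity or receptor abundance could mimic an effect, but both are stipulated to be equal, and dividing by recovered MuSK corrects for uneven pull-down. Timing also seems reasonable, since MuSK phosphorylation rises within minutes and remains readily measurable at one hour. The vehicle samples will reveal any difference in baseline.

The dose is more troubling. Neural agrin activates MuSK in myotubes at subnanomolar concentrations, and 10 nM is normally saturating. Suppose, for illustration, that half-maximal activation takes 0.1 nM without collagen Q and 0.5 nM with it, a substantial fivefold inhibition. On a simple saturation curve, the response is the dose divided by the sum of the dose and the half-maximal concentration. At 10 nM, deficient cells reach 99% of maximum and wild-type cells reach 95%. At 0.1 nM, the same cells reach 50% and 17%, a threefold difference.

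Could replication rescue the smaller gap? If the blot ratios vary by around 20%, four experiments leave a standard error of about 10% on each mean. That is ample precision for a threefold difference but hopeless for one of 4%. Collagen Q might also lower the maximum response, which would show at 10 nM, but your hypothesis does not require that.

Those calculations also assume that both cultures offer agrin the same number of receptors. Does equal MuSK content ensure that? Agrin reaches only the cell surface, whereas lysis lets the antibody collect internal MuSK too. Since collagen Q binds the complex from outside, losing it could change how much stays at the membrane. If the surface pool halved while each exposed receptor became twice as phosphorylated, your ratio would not move, even below saturation. Losing an anchor makes a fall plausible, but only measurement can establish its direction and size.

A correct hypothesis could therefore give you little or no rise, and I am confident that this alone should not end the project. Run the experiment with an added subsaturating dose, and measure surface MuSK by biotin labelling of parallel intact cultures, left unstimulated because activation can draw receptors inside. Report phosphorylation both overall and per surface receptor, and fund the modelling if the latter is consistently higher without collagen Q.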